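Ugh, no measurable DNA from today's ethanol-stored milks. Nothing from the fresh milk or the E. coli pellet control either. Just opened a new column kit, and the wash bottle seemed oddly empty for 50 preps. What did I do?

You most likely used the wash concentrate without adding ethanol. Those bottles ship mostly empty to leave room for it, and without it the DNA washes off the column. Losing the E. coli control too points to a shared step rather than milk storage.

Check the label and the tick box on the cap, and ask whether anyone added it. Add the stated amount of 96 to 100% ethanol, scaled down for the concentrate you've used, then mix and date the bottle. If there are two wash buffers, check both. If you can't tell what went in, use a fresh bottle.

Before risking more milk, extract one E. coli pellet, ideally alongside another using the old kit's buffers. Read a known DNA sample too, to rule out the assay. If the prep still fails, check whether the binding step needs alcohol, whether the proteinase K was reconstituted, and whether the lysis buffer has precipitated and needs warming.

Today's DNA probably left in the first wash made without ethanol. If you kept those flow-throughs separately, try adding binding buffer and alcohol as the protocol specifies and loading fresh columns. Otherwise, re-extract from leftover milk or pellets once the control works.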